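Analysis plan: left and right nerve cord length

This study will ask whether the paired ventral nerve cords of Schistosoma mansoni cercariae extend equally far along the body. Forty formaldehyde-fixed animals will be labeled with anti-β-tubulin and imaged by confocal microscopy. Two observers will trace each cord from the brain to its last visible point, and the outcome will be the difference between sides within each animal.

Tubulin labeling of cercarial nerves often disappears after Proteinase K treatment, although protonephridia stay labeled. A cord's visible end could then reflect preparation rather than anatomy, and clear flame cells would offer no reassurance. Switching to synapsin would not rescue digested specimens, since that stain also suffers. Epitope cleavage is suspected, but the accompanying SDS and post-fixation have not been excluded. We will therefore fix for the usual 20–25 minutes, omit the enzyme, its SDS and the post-fix together, and trace cords only in animals prepared this way.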